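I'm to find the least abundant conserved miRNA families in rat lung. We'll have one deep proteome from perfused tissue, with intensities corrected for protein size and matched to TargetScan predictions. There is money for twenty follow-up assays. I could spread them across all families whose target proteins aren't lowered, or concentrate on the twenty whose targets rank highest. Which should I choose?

Blood proteins swamping the spectra would be most people's concern, but perfusion should limit that. What bothers me is ranking causes by their effects at the end where the effects run out. Once a repressor is too dilute to matter, diluting it further releases almost nothing, so the order at that end may be set by unrelated differences.

Here I'd be comparing different proteins in one sample, each with its own synthesis and turnover. The highest sets might simply come from highly expressed genes. By taking only those, I could miss equally scarce miRNAs in the middle.

I'll spread the assays. In mouse and human mRNA profiles, lowered targets point to abundant miRNAs, yet raised targets indicate no detectably greater scarcity than unshifted ones, probably because repression is already negligible for many unshifted families. Raised sets also tend towards long, GC-poor 3′UTRs. I can only suspect the same of a rat proteome, so I'll assay ten raised and ten unshifted families, compare their abundance directly, and check their targets' UTR length and GC content. I'll name the scarcest of those tested from the RT-PCR values alone.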